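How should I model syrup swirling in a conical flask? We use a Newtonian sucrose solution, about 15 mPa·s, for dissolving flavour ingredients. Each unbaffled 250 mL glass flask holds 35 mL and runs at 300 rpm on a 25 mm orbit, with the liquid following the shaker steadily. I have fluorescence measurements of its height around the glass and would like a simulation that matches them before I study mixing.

Most people would stack a cone on a quarter torus, then adjust wetting until the heights fit. That shape has a kink which real glass lacks. It displaces the wall by under a millimetre, yet can cost up to about 15 mm across the crest and tail, probably by disturbing the liquid passing over it. Contact angle and surface tension have little leverage, whereas smoothing the join removes most of the error.

1. Get the wall right. Measure the widest inner radius R, corner radius r and cone angle α from vertical. Sweep the arc through 90° + α, so the cone leaves it tangentially at height r(1 + sin α) and radius R − r(1 − cos α).

2. Set up a volume-of-fluid run with gravity and a rotating horizontal acceleration of (2πn)²d₀/2. Your frequency n is 5 per second and your orbit d₀ is 0.025 m. Use k-ω SST with 140 µm wall cells, as a laminar model can substantially underpredict power.

3. Plot the height of liquid fraction 0.5 against angle from the centrifugal force, sampling about 0.05 to 1 mm from the glass. Your syrup may leave roughly half a millimetre of film, which appears as an almost level line. Move inward until the bulk outline settles.

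4. Inspect the leading edge, crest and tail separately. Allow a crest up to 3 mm low and, at your viscosity, a leading edge around 15° late. The tail blends into the film and is least reliable, but if it is low with a shoulder at junction height, revisit step 1.

5. Compare integrated viscous plus turbulent dissipation with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Use SI units, with density ρ, fill volume V, d = 2R, viscosity η and Re = ρnd²/η.

How much a kink costs in syrup isn't established, so run both walls if you want to know. Also, this recipe is unvalidated for shear-thinning thickeners, baffles, non-wetting walls or out-of-phase motion.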